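Partial volume correction in perfusion MRI is meant to divide each voxel's signal among the tissues within it. The usual version grants cerebrospinal fluid no share, although it has one, so grey matter inherits the surplus and its blood flow is exaggerated. In general, an omitted contribution is credited to whatever remains adjustable.

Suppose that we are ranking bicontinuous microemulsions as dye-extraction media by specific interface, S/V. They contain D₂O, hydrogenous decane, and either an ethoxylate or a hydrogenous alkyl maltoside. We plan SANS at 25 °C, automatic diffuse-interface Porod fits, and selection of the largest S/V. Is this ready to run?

This fit also denies one compartment a share, since it recognises only oil, water and a blurred boundary. Hydrated maltoside heads probably act as the uncounted fluid. Their high-q signal reduces fitted roughness t and enlarges S/V, so a maltoside could win undeservedly.

The analysis needs changing first. Unlike MRI, it has no established extra term, so screen each curve. Subtract an independently constrained background and require a plateau in q⁴exp(q²t²)I. From the peak period d and oil fraction φ, calculate (d/2)(S/V)/[φ(1−φ)], suspecting inflation above about 6–7. Label maltoside values apparent, or withhold them where no plateau exists, and compare the ranking with that from the model-dependent estimate 14φ(1−φ)/d before selecting a medium.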